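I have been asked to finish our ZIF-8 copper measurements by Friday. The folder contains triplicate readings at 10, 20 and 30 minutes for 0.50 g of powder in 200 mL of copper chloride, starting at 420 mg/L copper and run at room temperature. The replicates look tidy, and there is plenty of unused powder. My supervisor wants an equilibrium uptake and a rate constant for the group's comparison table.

A quick answer from this folder could put a passing peak in the equilibrium column. ZIF-8 can grab copper and then let some go, probably as weak binding combines with framework collapse. Under conditions like mine, uptake could finish a fifth to a quarter below the 30-minute figure, so I cannot even write "at least". Tidy replicates could all be overshooting together, and having more than enough powder would not rule that out.

Could I just subtract a quarter? No, because labs do not all find the same behaviour. I have to see what our material does.

What I need most is later data. I will start fresh triplicates and sample at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, plus 6 and 24 hours, separating the solid straight away.

For each point I will work out q = (C₀ − Cₜ)V/m, with C₀ = 420 mg/L, Cₜ the current concentration, V = 0.200 L and m the original 0.50 g. Complete removal would give 168 mg/g, but that is only a ceiling.

Next I will plot dissolved copper against time. If it bottoms out and climbs by more than the scatter, I have release. The table gets the value at which several consecutive late points agree within error, with any peak noted as transient.

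The rate constant k would normally come from the pseudo-second-order line, t/q = 1/(kqₑ²) + t/qₑ, where qₑ is equilibrium uptake. That model cannot fall, so I will watch for curvature and withhold its parameters if uptake declines.

I also need diffraction on fresh and exposed powder, and a copper and zinc balance from the weighed, digested residue. If the phase changes, I will credit the plateau to the new material. Literature entries must have contact times and metal-to-sorbent ratios similar to ours.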